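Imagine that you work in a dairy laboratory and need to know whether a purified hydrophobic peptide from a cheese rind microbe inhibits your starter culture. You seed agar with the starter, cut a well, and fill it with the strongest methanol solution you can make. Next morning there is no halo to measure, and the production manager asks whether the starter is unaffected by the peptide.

You can't tell her yet. We expect the strongest solution to give the biggest halo, but with a hydrophobic peptide, a halo can vanish just tenfold above its best dose. This rests on limited evidence, so test it with your own starter. Make four successive tenfold dilutions and plate them beside the original and a solvent control, keeping the volumes equal. If halos appear, narrow down the lower and upper boundaries in twofold steps. Remember that activity may have two ends, and your single well could have been beyond the upper one.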